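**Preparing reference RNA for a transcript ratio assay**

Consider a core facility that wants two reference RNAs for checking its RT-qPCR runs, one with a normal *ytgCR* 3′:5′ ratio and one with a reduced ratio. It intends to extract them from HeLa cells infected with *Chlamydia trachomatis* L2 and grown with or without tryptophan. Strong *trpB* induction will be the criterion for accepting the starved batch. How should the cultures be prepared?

The reduced-ratio batch should be piloted with 120 µM indolmycin added to tryptophan-free medium. Withdrawal by itself induces *trpRBA* and can even produce persistence, but it leaves the *ytgCR* ratio unchanged. A batch could thus pass the proposed criterion and make a sound assay look faulty. Grow replete, withdrawn, and withdrawn plus indolmycin cultures from the same HeLa stock, treating from 8 to 28 hours after infection. In each, measure *trpB* and two amplicons flanking the three consecutive tryptophan codons of *ytgCR*.

Why should starved bacteria show one response without the other? The cause has not been settled. Derepression may need only a mild shortage, whereas polarity may need a severe loss of charged tryptophanyl-tRNA that residual host tryptophan prevents. Timing or host line could also be responsible. Indolmycin is useful in either case because it blocks charging directly.

Accept the batch on the ratio itself. Troubleshoot if neither treatment reduces it, and prepare the reference with indolmycin unless the pilot shows that withdrawal works too.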